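What can a screen tell us about the candidates it turns away?

Some plant genes are regulated by short reading frames ahead of the coding sequence. A search that excludes every frame found fused to that sequence in other species removes annotation errors, but also real regulators whose transcripts are sometimes spliced that way.

Fly geneticists making mutants by transposon excision often keep only lines whose PCR bands reveal a deletion. A line with a normal band can nevertheless lack detectable protein, possibly through a tiny, distant lesion. Each screen recognises one form of positive and is blind to the others.

**Worked case**

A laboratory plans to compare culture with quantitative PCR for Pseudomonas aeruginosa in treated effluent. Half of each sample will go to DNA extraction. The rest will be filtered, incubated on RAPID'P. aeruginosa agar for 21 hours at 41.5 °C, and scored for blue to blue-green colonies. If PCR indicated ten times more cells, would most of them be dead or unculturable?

That would not follow. The colour criterion stands where the fusion rule and the band size stood, so a true colony of unexpected shade would be recorded as no growth of the target. Cells could be declared unculturable while growing on the membrane.

On this agar, the unexpected shade is in fact the commonest. Most P. aeruginosa from effluent form brown-tinged colonies, whereas those showing only blue or green mostly belong to other species.

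The laboratory should accept blue, green and brown, alone or mixed, and restreak each colony directly on the same agar under the same conditions. Eight fit on a plate, so confirmation costs little. About three quarters regrow, including almost all the true ones. Those regrowing in an accepted colour, roughly nine tenths of them P. aeruginosa, give the count to set against PCR.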